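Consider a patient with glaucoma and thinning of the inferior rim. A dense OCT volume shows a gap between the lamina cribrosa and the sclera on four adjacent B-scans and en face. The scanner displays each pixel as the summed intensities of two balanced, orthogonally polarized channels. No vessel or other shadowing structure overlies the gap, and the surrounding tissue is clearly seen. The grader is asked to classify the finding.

A marginal gap can be spurious when OCT detects a single polarization component, because birefringent sclera may then make intact tissue look dark. This scanner, however, already displays |E1|² + |E2|², so light transferred between the channels still contributes to the picture. That explanation does not apply, and ordinary grading is sufficient. Repetition on adjacent sections and en face argues against noise, while the clear overlying path argues against shadow. The grader should classify the finding as a focal laminar disinsertion and document its position and extent, with no additional scan or birefringence caveat.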